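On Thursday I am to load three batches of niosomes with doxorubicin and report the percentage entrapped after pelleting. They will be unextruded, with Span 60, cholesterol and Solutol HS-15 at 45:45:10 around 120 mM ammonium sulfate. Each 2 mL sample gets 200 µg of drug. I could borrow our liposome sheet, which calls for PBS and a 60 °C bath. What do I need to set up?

I won't need the bath. That sheet would get only about a fifth of the drug into these niosomes, whereas unheated Tris gives over half, roughly twice what unheated PBS does. Heating would halve the Tris figure, likely by letting the gradient escape.

Much of the uptake in Tris happens without a gradient and could be binding or precipitation, so I'll add no-gradient and drug-only tubes before crediting the ammonium sulfate. I'll exchange all three batches into 0.1 M Tris at pH 9.0, add the drug, and leave them for an hour at room temperature.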